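A neuroscientist would naturally assume that a result replicated in new listeners is secure. Yet the neural network layer that best matches an auditory brain region can hold across groups and change with the scoring method, because one method reweights the network's features and another takes them as they come.

A chemist might likewise trust a calculation with clean spin diagnostics. Yet a ring in an excited hydrocarbon can be classed as antiaromatic by one magnetic calculation and nonaromatic by another, for reasons not established.

The common pattern is a label that has been tested only within the approach that assigned it.

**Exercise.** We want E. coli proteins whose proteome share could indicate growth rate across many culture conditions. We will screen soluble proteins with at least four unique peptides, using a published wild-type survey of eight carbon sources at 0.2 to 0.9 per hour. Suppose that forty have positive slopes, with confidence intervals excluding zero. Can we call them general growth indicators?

**Solution.** "Rises with growth" is our label, the survey corresponds to the scoring method or calculation, and the intervals are the internal test. Across several E. coli studies, expect roughly half of all genes to have conflicting signs, which may reflect noise or real regulation. Some of our forty could therefore fall with growth elsewhere, so they are only candidates.

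Unlike rival calculations, studies sample environments that we want to average over. Take every wild-type, steady-state dataset with a twofold growth range or more, including batch and continuous cultures. Fit log copy fraction separately in each, and rank genes by their inverse-variance weighted slope, requiring presence in most datasets and reporting sign agreement. Before interpreting any trend in that ranking, recompute it from about 100 random subsets of conditions at several sizes, to see whether noise still weakens it.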